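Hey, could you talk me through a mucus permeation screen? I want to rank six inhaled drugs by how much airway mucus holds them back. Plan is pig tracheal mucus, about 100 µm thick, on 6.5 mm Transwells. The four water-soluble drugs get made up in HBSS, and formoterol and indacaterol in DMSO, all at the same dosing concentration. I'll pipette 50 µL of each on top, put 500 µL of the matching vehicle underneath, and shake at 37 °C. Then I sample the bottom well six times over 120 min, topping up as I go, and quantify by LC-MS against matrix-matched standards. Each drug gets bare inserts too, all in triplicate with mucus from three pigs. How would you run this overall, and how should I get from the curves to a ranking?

I'll start with volumes. A 100 µm layer on 0.33 cm² is only about 3.3 µL of mucus, and for two drugs it sits between 550 µL of neat DMSO. That would replace its water within minutes, extract lipids and disturb the mucin network, while changing the drug ionisation and hydrophobic binding that cause retention. Bare inserts can't correct this, because they have no mucus to damage. Formoterol and indacaterol would probably look too freely permeable, and couldn't be ranked against the others.

I also wonder about the plastic, since indacaterol may adsorb once it's in buffer. Bare inserts and a final mass balance will show whether that matters, and recovery above roughly 80% would reassure me.

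So I'd change the vehicle before running anything. Dilute all six into HEPES-buffered HBSS with identical low DMSO, say 0.1–0.5%, on both sides. LC-MS should allow roughly 1–10 µM dosing, after checking that each drug stays dissolved. Calculate cumulative transport, adding back what sampling removed, then get Papp by dividing the early linear slope by area and donor concentration. Sample early, because a 50 µL donor depletes quickly. Finally, rank by mucus resistance, 1/Papp(with mucus) minus 1/Papp(bare), within each pig, with the largest value meaning most held back.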